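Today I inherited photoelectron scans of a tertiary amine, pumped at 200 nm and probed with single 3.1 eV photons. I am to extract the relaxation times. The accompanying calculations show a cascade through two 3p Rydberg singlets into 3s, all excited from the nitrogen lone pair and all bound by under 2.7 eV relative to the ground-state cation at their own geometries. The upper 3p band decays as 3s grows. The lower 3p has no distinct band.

Could the lower 3p be lingering undetected? That would be plausible if it had a deeper hole, tying it to a cation state above my probe's reach. But these states all share the lone-pair hole and ionize to the same cation, with at least 0.4 eV to spare. I even see 3s, the most tightly bound. Access is therefore fine.

I'll run the ordinary sequential fit, convolved with the instrument response, and describe the lower 3p as either sparsely populated, perhaps through rapid decay, or overlapping its neighbor.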